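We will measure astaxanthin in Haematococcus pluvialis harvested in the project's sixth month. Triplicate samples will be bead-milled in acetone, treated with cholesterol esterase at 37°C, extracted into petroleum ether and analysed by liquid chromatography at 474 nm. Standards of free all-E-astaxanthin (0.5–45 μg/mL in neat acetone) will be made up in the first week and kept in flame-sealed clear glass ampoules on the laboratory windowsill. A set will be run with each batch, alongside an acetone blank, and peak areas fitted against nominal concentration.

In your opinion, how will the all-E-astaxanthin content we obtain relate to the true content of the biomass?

Let's ask what calibration against nominal concentration relies on. Making one stock of sealed standards works for compounds that stay unchanged in solution, because the ampoule stops evaporation and the label remains true. Astaxanthin has a long conjugated chain that absorbs visible light strongly. In solution, light and warmth convert the all-E form into Z isomers and promote its breakdown. Clear glass admits visible light and much of the UVA, and flame sealing does not remove dissolved or headspace oxygen.

How much loss would matter? We calculate sample concentration by dividing its peak area by the calibration slope. If the standards retain 80% of their all-E-astaxanthin, we report 1.25 times the truth, and if they retain half, we report double. After five to six months of daylight in dilute solution, substantial loss is likely, and the weakest standards may have almost no peak. The freshly harvested samples have had no such exposure, so the error does not cancel.

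Would we notice? The blank will be clean, and each batch's standards will have aged on the same windowsill. If they lose similar fractions, the curve can even stay linear. The clues would be fading colour, extra peaks and a slope that has fallen since week one.

We could also lose some sample pigment through incomplete extraction or ester hydrolysis, which pushes the result down. With effective milling and digestion, though, those losses should be modest beside months of light damage.

We should therefore expect to overestimate the true all-E-astaxanthin content, possibly severalfold, although the factor cannot be predicted. We should prepare fresh standards in month six under dim light, establish their concentration by absorbance and check their all-E purity by chromatography. Any stored standards should be kept dark under nitrogen, preferably at −80°C, and rechecked before use.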